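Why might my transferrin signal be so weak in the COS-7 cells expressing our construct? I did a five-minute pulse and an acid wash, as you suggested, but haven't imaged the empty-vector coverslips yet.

Image the empty-vector coverslips first, with identical settings, because weak signal could be either a real effect of your construct or a problem with the assay. Also look at untransfected neighbors on the coverslips you already have. If they are bright and the expressing cells are dim, my best bet is that the construct reduces uptake. Five minutes normally gives clear puncta in COS-7 cells, though they are dimmer than after longer loading.

If only expressing cells are weak, they either internalize more slowly or have fewer surface receptors. Bind transferrin on ice for 30 minutes, wash in neutral buffer and fix without stripping. Normal or increased surface binding with low uptake points to an internalization defect, whereas low binding points to receptor availability. Compare low and high expressers too, since heavy overexpression can inhibit uptake nonspecifically.

If the controls are also weak, the likeliest cause is competition from serum transferrin or a cool pulse. Starve for 30 to 60 minutes in serum-free medium with 0.5% BSA, then add about 25 µg/mL labeled, iron-loaded transferrin in medium already at 37°C. Next, suspect the acid wash, which can damage cells or let label recycle out if it is long or warm. Use two ice-cold washes of about a minute each, rinse in cold PBS and fix immediately in 4% formaldehyde. If a 15 to 30 minute pulse without stripping is still faint, try fresh conjugate and check the imaging settings.

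For the next run, include both constructs with surface binding alone, surface binding followed by acid, and pulses of 2, 5 and 15 minutes. The stripped surface sample should be nearly blank and gives you the background. Measure integrated intensity in 30 to 50 cells per condition, setting exposure on the brightest control, and express uptake relative to surface binding. If the empty vector looks good, your protocol is fine, and you can go straight to that comparison.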